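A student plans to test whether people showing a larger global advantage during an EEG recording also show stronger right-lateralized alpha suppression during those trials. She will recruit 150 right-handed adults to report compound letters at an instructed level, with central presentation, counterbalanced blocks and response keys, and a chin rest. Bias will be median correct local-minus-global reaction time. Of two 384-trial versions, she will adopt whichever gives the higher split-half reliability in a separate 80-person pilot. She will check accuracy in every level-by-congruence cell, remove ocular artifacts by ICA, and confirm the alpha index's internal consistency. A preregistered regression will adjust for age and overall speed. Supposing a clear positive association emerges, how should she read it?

The main question is whether anything in the procedure could move both measures together. Pressing a key suppresses sensorimotor rhythms in the alpha band, mainly opposite the responding hand, and this can spread to posterior electrodes. With keys counterbalanced, however, there is little reason for that asymmetry to track global advantage. Counterbalancing blocks adds some practice-related variation to individual scores, but that should mostly weaken an association.

Choosing the more reliable version could also change what is measured. A version with barely legible local letters might win because it captures stable differences in eyesight. Serious difficulty should show up in her cell-by-cell accuracy checks, though, and eyesight has no obvious route to hemispheric asymmetry with central stimuli. Because the pilot is separate and selects on reliability alone, it cannot capitalize on a chance correlation in the main sample.

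ICA can remove some neural signal along with eye activity, but ocular components are mainly frontal, and the loss would need to be both lopsided and related to bias. Slower responses can prolong alpha suppression, which her speed adjustment largely addresses. Finally, both measures are differences and could be noisy, but she is checking their consistency, and independent noise would tend to hide a relationship.

None of these seems likely to manufacture a clear positive result, so I would go ahead as planned. I am fairly confident she can read it as evidence that, among right-handed adults doing this task, those with a larger global advantage also show more right-lateralized alpha suppression, allowing for age and overall speed. That fits accounts of hemispheric specialization and answers her question about concurrent measures, while leaving open whether the asymmetry causes the advantage or reflects a lasting trait.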